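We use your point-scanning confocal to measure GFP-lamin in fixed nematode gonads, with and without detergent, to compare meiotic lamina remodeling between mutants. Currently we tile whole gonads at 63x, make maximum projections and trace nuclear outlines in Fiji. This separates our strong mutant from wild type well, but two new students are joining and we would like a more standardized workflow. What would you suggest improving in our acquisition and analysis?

I would first replace maximum projections with single equatorial planes and add the rim-to-interior GFP ratio in untreated gonads as a main readout. This ratio normally falls at meiotic entry. Partial mutants can lose that fall yet extract like wild type, so detergent alone may miss them.

Automate measurements on the original stacks. Projections mix rim and interior, merge overlapping nuclei and favor bright noise, while tracing GFP misses the nuclei that lost most lamin.

Add DAPI if needed and segment on that, using a Fiji macro or Cellpose. Measure background-subtracted mean GFP in a roughly 0.5 µm rim and in the interior at each nucleus's equator, using only the layer nearest the coverslip. Check transition zone masks, since clustered chromatin underestimates the outline. If they fail, outline untreated nuclei on GFP. For extraction, mean intensity per zone in a fixed-depth sum projection is a simple alternative.

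Save one acquisition preset, with about 100 nm pixels, 0.3 to 0.5 µm steps, a 1 Airy unit pinhole and at least 12 bits. Set laser and gain so untreated interiors exceed background and your brightest sample does not saturate, and check a fluorescent reference slide each session. To save time, take a 20x overview and use 63x only from the distal tip through pachytene.

Report each meiotic zone relative to the same gonad's mitotic zone, keeping raw values in case a mutant affects both, then compare rim intensity with and without detergent. The fall in rim-to-interior ratio has no established cutoff, so compare it directly with wild type and your strong mutant. Aim for ten gonads per condition on each of three days, treating gonads as your observations and day as a block.

Finally, have both students score the same blinded images, then independently reproduce your strong mutant result. That checks analysis and bench technique separately.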